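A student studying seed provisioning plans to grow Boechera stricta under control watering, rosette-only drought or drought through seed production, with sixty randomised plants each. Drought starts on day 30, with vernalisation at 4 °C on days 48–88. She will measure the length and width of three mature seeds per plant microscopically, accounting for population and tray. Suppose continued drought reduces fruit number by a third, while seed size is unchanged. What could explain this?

I'm thinking first about the order in which a plant commits resources. Flower number and fruit set can be adjusted before most seed filling happens. A droughted plant with less carbon can make fewer flowers or abort young fruits, leaving about the same supply for each remaining seed. Seed size is commonly much less plastic than seed number.

Could the drought simply have been too weak? Pots dry slowly at 4 °C, so the treatments may converge during vernalisation. That matters somewhat for the rosette-only group, which has just eighteen warm days of drought beforehand. But the continued treatment runs through flowering and filling, and losing a third of the fruits shows that it affected the plants.

Could the measurement be missing a change? Three seeds describe one plant loosely, but sixty plants per treatment should estimate the mean well. If plant values vary by roughly 10 to 15%, differences of around 5 to 8% should be detectable. Length and width do omit thickness and composition, and can include the seed's thin wing. Still, a large loss of reserves would probably show as smaller or shrivelled seeds, so I'd treat this as a limit on claims about subtle provisioning changes, with no reason to doubt the size result.

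My reading is that the plants absorbed the drought by making fewer fruits while maintaining the size of the seeds they matured. Reduced flowering or early abortion would lower demand, and reserves from leaves and stems, together with photosynthesis in the fruits, could sustain filling. The plan supports that conclusion as it stands. If the rosette-only plants match the controls, I'd place the cost in the continuation of drought into reproduction. Counting seeds per fruit and weighing a batch would extend the finding to total seed output and mass per seed.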